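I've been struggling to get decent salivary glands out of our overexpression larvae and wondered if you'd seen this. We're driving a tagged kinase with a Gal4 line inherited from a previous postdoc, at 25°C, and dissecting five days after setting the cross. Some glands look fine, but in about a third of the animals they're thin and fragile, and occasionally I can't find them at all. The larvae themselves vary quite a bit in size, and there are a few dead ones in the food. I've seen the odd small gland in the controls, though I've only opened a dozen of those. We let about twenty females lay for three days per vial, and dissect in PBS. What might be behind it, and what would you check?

My first suspect is crowding and mixed ages. Twenty females laying for three days gives larvae roughly two to five days old, and young or underfed ones have small glands. Let them lay for four to six hours, move 30 to 50 first instars into each vial, and dissect at wandering.

The kinase could also be toxic. Rear driver-only and driver with UAS-GFP controls alongside, and score about thirty of each. If only the kinase glands stay thin, try 18°C or delay expression with Gal80ts. If driver-only glands suffer too, suspect Gal4 itself and try another driver.

The GFP cross will also show whether your inherited line expresses elsewhere, which could explain the deaths, and makes tiny glands easier to find. If it does and deaths persist, try GawB-derived hsp70-Gal4 kept below 30°C. Without heat shock it appears gland-specific, but check it with GFP too. PBS is fine for quick dissections.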